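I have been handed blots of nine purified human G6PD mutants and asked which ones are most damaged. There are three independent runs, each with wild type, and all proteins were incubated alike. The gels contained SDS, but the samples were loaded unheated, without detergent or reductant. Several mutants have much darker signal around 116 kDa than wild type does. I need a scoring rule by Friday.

My first thought is to reward dimer, since the monomer is inactive. But that would make wild type look poor, because healthy enzyme runs as about 70% monomer under these partially native conditions. Mutants that bind structural NADP+ badly can hold together as a slow, dysfunctional dimer. Those dark lanes could be my worst proteins.

So I need to know exactly where their signal sits. I will draw four boxes per lane, covering top, middle and bottom dimer plus monomer, subtract background, and divide each by their sum. Then I will test each fraction against wild type by one-way ANOVA and Dunnett's test.

Extra top dimer with depleted monomer earns a flag. I will pencil in larger excesses as worse, though support for that ordering is limited. Lanes resembling wild type stay tied pending specific activity and thermostability.

Other labs have had mixed results, so I should check my flags by activity and size exclusion. I also want to see the shift disappear after full denaturation.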